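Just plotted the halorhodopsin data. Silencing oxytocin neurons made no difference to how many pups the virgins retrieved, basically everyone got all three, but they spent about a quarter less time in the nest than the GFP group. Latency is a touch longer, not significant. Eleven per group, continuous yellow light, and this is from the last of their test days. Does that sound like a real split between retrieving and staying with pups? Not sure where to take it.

It could be real, but I wouldn't call it a split yet, because retrieval is at ceiling. When everyone gets all three pups, the count can't reveal an impairment, and the slightly longer latency could reflect a mild deficit in both behaviours. The last day is also probably your least sensitive, since oxytocin seems to matter more for learning to retrieve than for doing it once practised.

I'd go in this order, starting with the data you have.

1. Plot every test day. Slower acquisition in the halorhodopsin group would argue against spared retrieval, whereas matching curves with consistently lower nest time would support your idea. Analyse nest time with a mixed model and latency with survival methods, reporting confidence intervals.
2. Rescore nest time blind, over a fixed window starting when the third pup is home. Slower retrievers have less session left to spend in the nest, so this is the quickest check. If the gap disappears, retrieval speed probably explains it.
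3. Separate crouching, licking and nest building, and count visits and their lengths. Normal returns with shorter stays would suggest trouble sustaining contact, while more movement everywhere would suggest restlessness.
4. Check expression and fibre placement, and confirm inhibition in slices if you can. Identically illuminated GFP mice cover heating reasonably well, but prolonged halorhodopsin activation can lose effectiveness and cause rebound firing at light offset.

For the next experiment, I'd silence either during retrieval only or starting after the last pup is home, with counterbalanced light-off sessions. Use one to two minute epochs at about 5 to 10 mW and ramp the light down. Make retrieval harder with a larger or unfamiliar arena, and include a session without pups to see whether they simply use the nest less. If you need longer silencing, hM4Di is a better fit.

If they leave the pups sooner when silenced but still retrieve normally in the harder task, you have a convincing dissociation.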